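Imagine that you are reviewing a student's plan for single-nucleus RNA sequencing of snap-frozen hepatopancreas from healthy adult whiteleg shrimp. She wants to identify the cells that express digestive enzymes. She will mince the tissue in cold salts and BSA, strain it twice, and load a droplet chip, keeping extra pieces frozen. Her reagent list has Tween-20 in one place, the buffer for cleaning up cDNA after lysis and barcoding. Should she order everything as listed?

You may remember that Tween-20 has a poor reputation with this organ. Bench experience is that extracting its frozen tissue with that detergent leaves unusable nuclei, even if handling or enzymes might be the real cause. But that concern belongs to the stage when nuclei must stay whole. Now look at where her Tween-20 comes in. By clean-up, the nuclei have been deliberately lysed and their transcripts copied into barcoded cDNA. There are no nuclei left to harm, and her extraction is already detergent-free. She should order the reagents and use the clean-up buffer exactly as supplied.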